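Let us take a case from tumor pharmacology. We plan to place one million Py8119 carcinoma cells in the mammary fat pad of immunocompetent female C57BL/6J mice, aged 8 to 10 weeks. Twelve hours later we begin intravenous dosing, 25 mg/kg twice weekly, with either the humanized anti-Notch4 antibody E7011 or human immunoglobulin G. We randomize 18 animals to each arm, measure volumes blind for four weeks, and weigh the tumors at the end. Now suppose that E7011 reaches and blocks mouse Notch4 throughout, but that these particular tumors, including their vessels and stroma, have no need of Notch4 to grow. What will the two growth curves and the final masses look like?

If neither the cancer cells nor their supporting tissue need Notch4, blockade itself cannot separate the arms, so any difference would have to come from something else the antibody does.

Your mice can recognize a humanized antibody as foreign, and the resulting immune response could conceivably slow growth. However, the control arm receives human immunoglobulin at the same dose and schedule, so that exposure is largely shared. To separate the curves, E7011 would have to provoke a much stronger response that also acted on the tumor. Anti-drug antibodies mainly speed clearance, and you have stipulated that blockade persists.

E7011 could also recruit Fc-dependent killing against Notch4-bearing vessels, which the control would not do. That would need an effector-competent Fc and enough surface antigen to cause substantial vascular damage. Binding alone does not imply this, and nothing you describe suggests it, so I would not build it into the prediction.

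You should expect the two curves to overlap within sampling noise, with a short establishment phase followed by progressive growth over the four weeks. Final masses should be similarly distributed, with a treated-to-control ratio near one. If tumor masses vary by roughly 30 to 40% between animals, chance differences of around 10 to 15% between means would be unremarkable with 18 per arm. Starting at twelve hours does not change this, since establishment has no need of Notch4 either under your assumption.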